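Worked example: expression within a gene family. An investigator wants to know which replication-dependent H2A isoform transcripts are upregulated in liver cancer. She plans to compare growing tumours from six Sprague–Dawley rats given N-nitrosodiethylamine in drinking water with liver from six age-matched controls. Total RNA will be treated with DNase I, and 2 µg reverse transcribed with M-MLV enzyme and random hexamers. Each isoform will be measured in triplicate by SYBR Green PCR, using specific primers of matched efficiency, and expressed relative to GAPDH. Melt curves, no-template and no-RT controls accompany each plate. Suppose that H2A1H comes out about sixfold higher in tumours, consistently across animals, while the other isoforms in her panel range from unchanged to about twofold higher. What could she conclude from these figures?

Let's write down what each figure is: an isoform's abundance relative to GAPDH in tumour, divided by the same ratio in control liver. Replication-dependent histones are made mainly in S phase, and tumours contain more dividing cells than adult liver, so we should ask whether proliferation could produce the sixfold rise. A general increase would lift the whole panel, though, and the other isoforms rise twofold at most. Any shift in GAPDH likewise multiplies every figure by the same factor. If we divide H2A1H by the other isoforms, both shared effects cancel, leaving a roughly threefold to sixfold excess. Isoforms may differ in how tightly they follow S phase, but that would be an explanation for the selective rise, which would still be real.

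Next, we ask whether the assay could single out one isoform falsely. These genes are very similar and lack introns, so cross-amplification and genomic DNA are the natural worries. Specific primers and melt curves address the first, while DNase and no-RT controls address the second. Random hexamers also copy these largely non-polyadenylated transcripts without depending on a tail. We would need an isoform-specific error of at least about 1.6 cycles, consistently between tumour and control, to erase the gap. With matched efficiencies and clean controls, that is unlikely.

So she can conclude that H2A1H transcript is preferentially upregulated in these tumours, about sixfold relative to GAPDH and at least about threefold more than the other isoforms tested. The smaller rises may simply reflect proliferation or the reference gene. Whether H2A1H protein also rises, or contributes to the cancer, is a separate question.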